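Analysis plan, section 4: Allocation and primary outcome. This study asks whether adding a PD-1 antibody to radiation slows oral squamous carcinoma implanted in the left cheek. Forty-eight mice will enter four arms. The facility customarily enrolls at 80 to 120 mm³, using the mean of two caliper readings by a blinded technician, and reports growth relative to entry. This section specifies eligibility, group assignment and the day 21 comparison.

Calipers will not determine eligibility, strata or baselines. They include normal cheek tissue, so a nearly tumor-free mouse can read 100 mm³ despite blinding and duplication.

We will measure volume on CT by automatically subtracting the mirrored healthy side. Mice exceeding the detection floor, established on tumor-free cheeks, will be randomized within volume blocks. Fold-change will use only imaged volumes, with baselines well above rescan error.

If scanning is unavailable, we will randomize all mice on day 10 after implantation and compare absolute day 21 volumes, omitting fold-change. This fallback is reasoned but untested.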